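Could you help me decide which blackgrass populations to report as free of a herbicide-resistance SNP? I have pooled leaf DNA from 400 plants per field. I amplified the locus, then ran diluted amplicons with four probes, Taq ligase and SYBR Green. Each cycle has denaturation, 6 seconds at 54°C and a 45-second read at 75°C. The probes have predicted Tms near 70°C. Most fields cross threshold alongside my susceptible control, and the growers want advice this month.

A report written now could clear fields that contain resistant plants. One heterozygote in your pool is only 0.125% of the alleles, which background could hide. Ligase appears to join transiently bound probes during the read, even 5–10°C above their predicted Tms, and those false products amplify. Ten unnecessary seconds can roughly triple your limits.

1. First, cut the read to the shortest your cycler performs reliably, trying 15–30 seconds.
2. Shorten one probe per strand to a Tm of 65–67°C, leaving its neighbour at 69–70°C and the product at least 10°C higher.
3. At each setting, run frequency standards and about 25 susceptible samples. The evidence for this effect is narrow, so include your current programme for comparison.
4. Fit Ct = a + b × log10(frequency). From the susceptible mean Ct m and standard deviation s, calculate 10^((m − k × s − a)/b), with k = 3 for detection and 10 for quantification.
5. Verify the best setting on known genomic mixtures, then rerun the fields.

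Report negatives as "below the detection limit" and state its value. If it exceeds 0.125%, use smaller pools.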